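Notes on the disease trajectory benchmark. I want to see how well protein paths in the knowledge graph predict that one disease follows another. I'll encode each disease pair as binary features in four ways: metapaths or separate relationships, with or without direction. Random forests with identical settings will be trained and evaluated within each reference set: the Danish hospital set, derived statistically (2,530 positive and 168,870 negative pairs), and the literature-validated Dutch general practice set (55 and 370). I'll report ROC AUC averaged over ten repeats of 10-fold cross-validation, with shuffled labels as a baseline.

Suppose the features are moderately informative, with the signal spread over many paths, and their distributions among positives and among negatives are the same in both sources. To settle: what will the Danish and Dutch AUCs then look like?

Let's follow the pairs through each step and see what it does to them, starting with scoring. ROC AUC is the chance that a random positive outranks a random negative, so the class ratios, about 1:67 and 1:7, don't shift it in themselves. With matching feature distributions, one fixed classifier would have the same expected AUC in both sets.

But we retrain within each set, so cross-validation also decides how much the forest gets to learn from. Each Danish forest sees about 2,280 positives, and each Dutch forest about 50. Suppose a useful path occurs in 4% of positives and 2% of negatives. In the Danish data we see roughly 90 positive carriers where chance would give 45, which is unmistakable. In the Dutch data we see two where chance would give one. With the signal spread over many such paths, the Dutch forest will miss much of it and split on noise. A few dominant features would have spared us this, but we don't have them. Heavier imbalance may cost the Danish forest something, though probably much less than it gains from 46 times as many positives.

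The repeats also make the result look steadier than it is. They reshuffle the same 55 positives, leaving a sampling uncertainty of roughly 0.04 in the Dutch AUC, against less than 0.01 for the Danish. Shuffled labels will average about 0.5 in both, so that baseline won't expose the training handicap.

We should therefore expect a clearly higher Danish AUC and a lower, noisier Dutch one, perhaps 0.75–0.80 against 0.60–0.70 as a rough illustration, even though the features are equally informative. The Dutch ranking of the four encodings will also be unreliable. Before crediting any gap to source or curation, we should repeatedly subsample the Danish set to 55 positives and 370 negatives and rerun the pipeline. Under our assumptions, the Dutch AUC should fall within that distribution.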